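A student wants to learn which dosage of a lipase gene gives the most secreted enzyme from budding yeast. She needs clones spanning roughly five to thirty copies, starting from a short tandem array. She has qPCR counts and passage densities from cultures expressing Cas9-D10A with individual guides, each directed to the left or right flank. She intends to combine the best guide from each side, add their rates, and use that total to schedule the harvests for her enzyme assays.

**Question 1. Will her schedule deliver the clones she needs?**

It may not, because solo rates do not add predictably. Two strong nicks can give less than their sum or fail outright, leaving her without high-copy clones. A strong nick with a weaker partner can give two to three times the sum, so even a nearly inactive guide can be valuable. Simultaneous breaks at both ends might hinder repair, but that explanation is unproven.

**Question 2. How should she obtain a rate she can plan around?**

She should rank guides by measured solo expansion, since software scores predict it poorly. She should then pair a strong guide with a different one on the opposite flank, starting at a third to half of its rate, and also try a weak partner. Strength must be judged in the finished construct, because position can change it. Keeping a replication origin inside the repeat helps.

She should induce each pair, each guide alone and a no-guide control in at least triplicate for about three days, then measure copies by qPCR and calculate the following.

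- Generations equal the sum of log2(final density / initial density) across passages.
- Rate equals (final copies − initial copies) / generations.
- Synergy equals the pair's rate divided by the sum of the solo rates.

Two-way ANOVA, corrected for multiple comparisons, tests the interaction. She should choose by absolute gain, because tiny solo rates inflate synergy. The evidence covers few pairs and establishes no optimal ratio, so her own comparison decides.

**Question 3. How does she then find the best dosage?**

She should estimate the generations needed as (target copies − initial copies) / measured pair rate, and sample along the way. If expansion stalls, she can weaken one side. Finally, she should measure each clone's copy number, confirm tandem structure with long reads, and select by enzyme yield, which may peak at intermediate dosage.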